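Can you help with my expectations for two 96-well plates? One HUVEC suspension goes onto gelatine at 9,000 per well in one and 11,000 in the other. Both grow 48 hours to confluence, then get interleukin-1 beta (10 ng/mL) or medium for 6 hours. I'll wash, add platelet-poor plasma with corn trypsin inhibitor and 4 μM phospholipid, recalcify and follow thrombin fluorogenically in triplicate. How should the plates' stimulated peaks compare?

You should expect similar stimulated peaks on the two plates. Six hours of interleukin-1 beta induces tissue factor, so both should generate thrombin earlier and reach higher peaks than their medium controls, with corn trypsin inhibitor suppressing contact activation.

The seeding difference could matter if it left one plate with substantially more procoagulant surface. However, 11,000 is only about 22% more than 9,000, which is less than a third of a doubling, or very roughly 6 to 10 hours of growth. Both plates have 48 hours to reach confluence, where contact inhibition narrows that gap, and they end up covering the same area. Your added 4 μM phospholipid also supplies much of the surface for the coagulation complexes, and peak thrombin generally changes less than proportionally with tissue factor. Any remaining difference should be small beside the interleukin response and comparable to ordinary well and plate variation.

The stimulated peaks should therefore be about the same, with no correction needed for seeding density.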